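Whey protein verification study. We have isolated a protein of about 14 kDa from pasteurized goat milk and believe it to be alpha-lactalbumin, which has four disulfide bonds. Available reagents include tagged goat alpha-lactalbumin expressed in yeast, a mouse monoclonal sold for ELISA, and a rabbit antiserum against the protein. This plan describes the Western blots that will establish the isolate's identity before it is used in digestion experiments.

A Western signal arises when an antibody recognizes a protein in the state left by heating, detergent and transfer. That state may differ between natural and recombinant preparations, and it differs from the state in an ELISA well. Thus monoclonal 1C4 can overlook unreduced Ara h 2 from roasted peanuts while binding the unreduced recombinant. Simply preserving disulfides and relying on our yeast control could likewise lead us to reject a genuine isolate.

That precedent is limited to one antibody and is unexplained, and other antibodies lose binding upon reduction. The milk isolate itself, tested in both states, will therefore determine our protocol.

1. We will prepare two 4× buffers, each with 200 mM Tris at pH 6.8, 40% glycerol, 4% SDS and a little bromophenol blue. Only one will include 300 mM DTT.
2. Isolate and recombinant will each go into both buffers, at 30 µL of sample to 10 µL of buffer, followed by 10 minutes of heating at 95 °C.
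3. We will run 2 µg per lane on triplicate gels, with reduced and unreduced samples on opposite sides.
4. Coomassie staining of one gel will establish that protein was loaded. The remaining two will be blotted onto nitrocellulose.
5. One blot will be probed with the monoclonal, starting at 1:1,000 and titrating if necessary, then with alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT.
6. The last will be probed with the antiserum and an anti-rabbit secondary, since binding at many sites depends less on preparation.

We will adopt whichever treatment gives a monoclonal band near 14 kDa from the milk isolate. Such a band supports identity even if it appears under only one treatment, whereas a recombinant band alone validates neither. Should the stain and antiserum reveal an isolate that the monoclonal misses, we will investigate recognition before questioning its presence or folding. Monoclonal band strength will not serve as a measure of relative abundance.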